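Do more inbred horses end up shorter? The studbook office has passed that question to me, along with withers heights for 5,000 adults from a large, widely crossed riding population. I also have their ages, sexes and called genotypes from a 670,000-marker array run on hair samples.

I'll total each horse's autosomal runs of homozygosity above 1.5 Mb, revalidating that human cutoff for horses, and divide by autosomal length to get F_ROH. Height gets regressed on this, adjusting for age, sex, ancestry and relatedness. Long runs make rare recessives homozygous, whereas the usual F_UNI adds accidental matches at common SNPs. Assuming rare alleles matter most, its slope shrinks by the factor var(F_ROH)/var(F_UNI), which is smallest in outbred stock like this. Support elsewhere is inconsistent, so I'll model both together to see which explains height.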